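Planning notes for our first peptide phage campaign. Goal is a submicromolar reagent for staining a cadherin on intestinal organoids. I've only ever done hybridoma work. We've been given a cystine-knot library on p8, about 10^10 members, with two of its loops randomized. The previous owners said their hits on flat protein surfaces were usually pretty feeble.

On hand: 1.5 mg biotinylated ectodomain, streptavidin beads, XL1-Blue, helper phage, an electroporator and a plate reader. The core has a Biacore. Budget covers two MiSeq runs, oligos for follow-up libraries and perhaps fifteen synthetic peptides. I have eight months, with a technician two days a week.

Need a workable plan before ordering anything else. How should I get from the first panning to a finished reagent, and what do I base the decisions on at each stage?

Plan on three stages: find weak binders on p8, improve them there, then finish on p3. Multivalent p8 phage behave rather like IgM, so initial affinities may be tens of micromolar or worse. You'll need a p3 phagemid for monovalent display.

- In month one, check library titer and target capture on beads. Keep 1 to 2 mM calcium in Tris or HEPES buffers throughout, because cadherins need it to hold their shape. Decide now between live and fixed staining, since fixation can destroy the epitope.
- In months two and three, pan for three or four rounds, starting with 10^12 phage and about 20 µg of target. Wash gently at first, deplete on streptavidin beads, and block with biotin after loading. Look for tenfold recovery over empty beads, screen 96 clones by phage ELISA, and sequence all rounds and controls in one barcoded MiSeq run. Choose three or four families on enrichment and specificity. If all hits are weak, include any clone that rises early and dominates, even with a negative ELISA, since it may bind below detection yet mature well. Abundance can also reflect growth, so check that its recovery depends on cadherin.
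- In month four, improve any parents undetectable on p3. Fully randomize their untouched loops in separate libraries to find new contacts, keeping the selected loops fixed. Stay on p8 so weak binders survive, then move about ten improved clones to p3 and keep those above twice ELISA background. If none passes, continue on p8 or switch parents.
- In month five, soft randomize the original loops on p3, keeping the cysteines fixed and using 70% parental base in the oligos. Fully randomize promising secondary loops too. Aim for 10^9 transformants. Start on coated beads, then lower soluble target from about 500 to 10 nM as recovery allows. Use the second MiSeq run and competition ELISA to choose winners.
- In month six, order about eight folded peptides with a biotin on a spacer. Confirm oxidation by mass and homogeneity by HPLC, then measure Biacore affinities, including against a related cadherin. Get quotes early, because knottin folding can take weeks.
- In months seven and eight, spend the remaining syntheses on labeled winners and a nonbinding control. Look for junctional staining that matches an antibody and disappears in knockout or negative cells.

Before paying for synthesis, test phage on cadherin-positive and negative cells, since some ectodomain epitopes are buried at junctions. If affinity stalls near 1 µM, tetramers on fluorescent streptavidin may still stain well, though they penetrate organoids less readily.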